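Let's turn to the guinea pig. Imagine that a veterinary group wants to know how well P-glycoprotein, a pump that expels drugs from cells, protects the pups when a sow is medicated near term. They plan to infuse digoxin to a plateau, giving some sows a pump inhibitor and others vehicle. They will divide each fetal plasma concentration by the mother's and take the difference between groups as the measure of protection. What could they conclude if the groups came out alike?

Very little, so far. In FVB mice near term, removing this pump leaves the fetal-to-maternal digoxin ratio almost where it was, while the mother's brain-to-plasma ratio climbs about fortyfold. Yet their placental pump works, because its removal lifts paclitaxel's fetal ratio several-fold. If guinea pigs share that behavior, our veterinarians would dismiss a real defense.

So have them begin with a few pregnancies of equal gestational age, some given vehicle and some fully inhibited, and collect maternal brain along with both plasmas. A several-fold rise in the fetal ratio means they can keep digoxin. No movement in either ratio sends them back to examine the inhibition and the assay. A jump in brain alone tells them to try paclitaxel.

Yes, at the back?

"Can they count on paclitaxel working in a guinea pig?"

No. Its success in FVB mice only makes it the first replacement to try. They should put it through the same vehicle and inhibitor comparison, and commit the remaining sows once its fetal ratio clearly responds.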